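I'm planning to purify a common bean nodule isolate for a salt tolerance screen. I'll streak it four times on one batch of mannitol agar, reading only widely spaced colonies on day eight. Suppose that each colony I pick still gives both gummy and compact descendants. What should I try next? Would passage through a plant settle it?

**Best answer**

Crowding can change a colony's appearance, but your wide spacing takes care of that.

What you are relying on is that each dot starts from one individual, and things that gather tightly get scored as one. Microscopists meet this when a fluorescent protein collects into a big spot, which counts once however much it holds. Your dot could hold two organisms, which you would wrongly screen as a single variable strain. Soybean isolates can do this, probably through clumping, and the partners can share a nodule, so plant passage wouldn't settle it.

Recurring forms don't establish dimorphism, so treat your bean culture as a suspected mixture. Give a colony five minutes of maximum-speed vortexing in buffer containing sodium deoxycholate. Use a dilute series and a detergent-free tube to find a level that both forms tolerate. Plate dilutions, wait at least a week, and subculture several of each. Screen them separately if they breed true and their fingerprints differ.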